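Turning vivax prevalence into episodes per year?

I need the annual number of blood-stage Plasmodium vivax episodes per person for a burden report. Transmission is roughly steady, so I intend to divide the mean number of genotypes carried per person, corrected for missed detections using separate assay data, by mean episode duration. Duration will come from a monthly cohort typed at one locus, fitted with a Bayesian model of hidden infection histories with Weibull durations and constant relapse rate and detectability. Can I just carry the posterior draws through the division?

The division is fine, but test the denominator first. In simulated vivax cohorts typed at one locus, that model consistently underestimates blood-stage duration, along with time to relapse. Your annual rate is 365 × m/d, where m is genotypes carried per person and d is duration in days, so a short d inflates the burden. If the true duration were twice your estimate, for instance, you would report twice as many episodes as occur. Propagating posterior draws carries that bias straight into the interval.

Here is what to do.

1. Fit the cohort and record d, the Weibull shape k, detectability (the chance of detection per sample) and the remaining rates.

2. Generate a few synthetic cohorts with mean duration d and a few with a mean near 3d. Keep k, and set the Weibull scale to the mean divided by Γ(1+1/k), where Γ is the gamma function. Don't economise on the longer set. Testing only at an estimate that is already low tells you little about how the model handles long infections.

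3. Sample those cohorts on your real visit dates, with your detectability and one locus.

4. Refit using exactly the same priors, and set the estimated durations and times to relapse beside the generating values.

If both sets come back correctly, do your division across the posterior draws, include the uncertainty in m, and report the usual interval.

If duration is badly missed in both directions, describe it and the episode rate as poorly identified, with no bound on either.

If duration comes back short, your d is a probable lower bound, and the real mean may be well past its upper credible limit. Dividing reverses the direction, so the real episode rate could be well below your interval. In that case, enter 365 × m/d in the burden report as a probable upper bound, given your value of m.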